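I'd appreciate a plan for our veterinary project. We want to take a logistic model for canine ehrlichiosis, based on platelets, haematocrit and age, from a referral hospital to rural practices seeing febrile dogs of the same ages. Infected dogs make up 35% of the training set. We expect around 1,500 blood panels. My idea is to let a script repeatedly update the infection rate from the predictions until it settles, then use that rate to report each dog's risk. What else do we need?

You need confirmed diagnoses from the rural practices. Your script is expectation-maximisation, which can settle well away from the true prevalence when a clinical model changes populations. The mean prediction can miss too, so count infections directly.

1. Send samples from consecutive eligible dogs for reference testing, without regard to their scores. For a 95% margin d, you need n = 3.84π(1 − π)/d² dogs, where π is prevalence. About 100 give ±10 percentage points, and 400 give ±5.

2. Plot the observed infection rate against predicted risk in those dogs.

3. If they disagree, first try logit(q) = logit(p) + logit(π) − logit(0.35). Here p is the original risk, q is the adjusted risk, and logit(x) = ln[x/(1 − x)].

4. The benefit has not been established in dogs, so compare cross-validated deviance (−2 × log-likelihood) with and without the shift, calculating π without the held-out animals. Retain it only if deviance decreases.

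5. If the plot is still off, try refitting the intercept and slope on logit(p).

Report the laboratory-confirmed rate, with risks from whichever version fits the held-out dogs best.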